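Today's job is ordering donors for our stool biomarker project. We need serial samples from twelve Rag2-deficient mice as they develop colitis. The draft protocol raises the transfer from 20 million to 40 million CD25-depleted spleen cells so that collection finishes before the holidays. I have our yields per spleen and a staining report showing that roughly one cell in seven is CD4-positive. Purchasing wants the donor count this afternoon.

First I should check whether this dose will yield any colitic stool. Forty million divided by seven approaches 6 million conventional CD4 cells. Alongside splenic B cells and the CD25−Foxp3+ cells that survive depletion, that many can restore regulation and keep recipients well. Half as many generally cannot, despite identical proportions.

I will propose retaining 20 million, so donors needed equals 12 × 20 million divided by viable yield per spleen after depletion, plus spares. The boundary is poorly mapped, so any increase first needs a pilot beside our usual dose, with colons examined at four weeks.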